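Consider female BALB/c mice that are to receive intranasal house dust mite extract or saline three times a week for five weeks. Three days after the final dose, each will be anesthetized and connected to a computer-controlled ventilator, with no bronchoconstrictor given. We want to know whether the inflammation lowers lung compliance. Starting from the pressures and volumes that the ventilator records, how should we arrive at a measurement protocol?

The usual approach is oscillometry after deep inflations, but in these mice it reads nearly normal and can miss a large deficit.

Compliance is C = ΔV/ΔP. Because the pressure–volume relation bends and depends on earlier inflations, C belongs to a particular path. Oscillometry samples a short path near breathing volume. A partial loop travels from air-filled lungs to 40 cmH₂O and shows a slight reduction. A full-range loop travels from degassed lungs to that same pressure and shows a reduction of about a third. High pressure alone therefore cannot deliver the large difference, and the protocol must include the airless start. That start might expose a hidden difference by equalizing initial air volumes, or it might create or enlarge one if inflamed lungs reopen badly.

The steps follow:

1. Finish all other mechanics first, because degassing is terminal.
2. Under deep anesthesia, degas by oxygen absorption.
3. Ramp to 40 cmH₂O and deflate to −10 cmH₂O.
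4. Calculate the percentage deficit from group mean compliances as 100 × (saline − exposed)/saline.

Take this as the primary outcome, and state the conclusion in terms of full-range compliance.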